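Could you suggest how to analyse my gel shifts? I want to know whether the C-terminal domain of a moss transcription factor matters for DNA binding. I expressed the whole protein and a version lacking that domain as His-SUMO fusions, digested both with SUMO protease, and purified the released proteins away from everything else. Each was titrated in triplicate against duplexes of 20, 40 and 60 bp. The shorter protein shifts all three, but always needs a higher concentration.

Most people would first fit the curves and compare dissociation constants, and here that is right. The comparison can mislead when an attached tag blocks a surface that only the truncation depends on. Your tags came off before the assay, and your three probe lengths agree, so you need no further constructs.

For each duplex, calculate KD(truncated)/KD(full-length) with its replicate error. If the ratios exceed one beyond that error, report that the domain contributes to binding. Avoid calling it required, because the shorter protein still binds.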